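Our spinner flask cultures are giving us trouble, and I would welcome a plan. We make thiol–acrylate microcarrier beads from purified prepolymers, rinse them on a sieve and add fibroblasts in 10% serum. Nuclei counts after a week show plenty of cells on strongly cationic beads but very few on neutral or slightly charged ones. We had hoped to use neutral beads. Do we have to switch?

You may not have to. Sieve rinsing can leave residues from bead making, however pure the prepolymers. These probably discourage attachment, while high charge masks their effect. Dialyze cell-free beads of each type against excess water for several days, with daily changes. Follow with an hour in 70% ethanol, sterile PBS washes and equilibration in medium. Seed alongside rinsed and ethanol-only beads, and compare cells per unit bead area. If neutral beads rise to match cationic ones, keep them. Evidence is thin, and your fibroblasts may still need adhesive motifs.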